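The underside of a wheat leaf reflects less light at 1600 nm than the top, so some water indices rate it wetter. Both faces belong to one leaf, and structure or composition probably explains the gap.

Similarly, older people with less protein in their spinal fluid can show apparently worse brain tissue on MRI. Enlarged fluid spaces possibly cause both readings, by dilution and by contaminating the image. In each case, anatomy may be scored as something else.

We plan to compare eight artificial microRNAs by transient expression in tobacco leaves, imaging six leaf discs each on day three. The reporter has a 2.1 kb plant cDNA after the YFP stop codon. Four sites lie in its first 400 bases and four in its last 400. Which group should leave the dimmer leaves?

Here the reporter has an anatomy of its own, with distance from YFP standing in for leaf structure or fluid space. The analogies give no direction, but mammalian GFP assays do: long inserts can understate shRNA knockdown, and distant sites tend to leave more signal. If plants behave likewise, which needs checking, the first group will look dimmer even at equal potency, and useful microRNAs could be lost.

A shared long reporter is no assurance of fair ranking.

1. Clone the two targeted regions separately, as 400–650 bp fragments directly after the stop codon.
2. Test each microRNA on its own fragment, with matching controls.
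3. Run the long reporter alongside. If it is biased, the distal group should improve on its fragment.
4. Confirm the winners against the native transcript.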